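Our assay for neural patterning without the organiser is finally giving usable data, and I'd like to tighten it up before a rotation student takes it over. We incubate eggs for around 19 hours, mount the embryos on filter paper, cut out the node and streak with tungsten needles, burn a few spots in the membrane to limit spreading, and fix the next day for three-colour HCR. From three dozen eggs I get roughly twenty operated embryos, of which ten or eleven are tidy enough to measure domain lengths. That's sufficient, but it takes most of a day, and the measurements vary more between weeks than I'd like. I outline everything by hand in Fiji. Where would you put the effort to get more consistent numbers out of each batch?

I'd put the effort into closing the wound and staging. With an open slot and only a few burns, the neural plate halves can fold separately, collide and protrude backwards, splitting or reversing domains. That may be costing you measurable embryos. Nineteen hours also gives different stages as egg storage and season change, and that's the likeliest source of weekly variation.

- Clear away yolk and saline, push the cut edges together with an eyelash, and burn a close barrier all around the explant. Pilot a distance that keeps the slot shut without scorching tissue, and check whether yield improves.
- Operate within one narrow stage, such as HH4 before any head process appears, and reincubate younger embryos. Store eggs at 14 to 16°C for under a week, and log the incubator temperature.
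- Define the cut in micrometres from the node, and photograph every embryo before and after. Small differences in the anterior edge change how much organiser and neural plate remain. Use one HCR channel for CHORDIN and analyse positives separately.
- Standardise the filter aperture, burn positions and hours from surgery to fixation, because spreading directly affects length. Include three or four unoperated controls each time, confined the same way.
- Mount with spacers and keep HCR and imaging settings constant. Use a Fiji macro to extract intensity profiles along a drawn midline, placing boundaries at half maximum. Report absolute lengths and fractions of total neural length.

Before changing anything, remeasure about fifteen old images blind, twice. If your repeats disagree as much as the weeks do, prioritise the macro too. Otherwise, concentrate on staging and culture, and process several weeks' embryos in one HCR run, storing them in methanol at −20°C.

For the handover, make a picture sheet defining acceptable embryos, including a healed midline, and split one batch between you and the student.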